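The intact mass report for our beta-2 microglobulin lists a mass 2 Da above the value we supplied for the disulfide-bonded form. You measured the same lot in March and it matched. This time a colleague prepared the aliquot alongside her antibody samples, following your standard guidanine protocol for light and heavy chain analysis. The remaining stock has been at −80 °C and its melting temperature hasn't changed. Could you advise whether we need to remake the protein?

You almost certainly don't need to remake it. A light and heavy chain preparation includes DTT or TCEP to separate the antibody chains. In guanidine, that would also open the single buried disulfide of beta-2 microglobulin, adding two hydrogens and giving the 2 Da increase. The unchanged melting temperature supports this, because the reduced protein is markedly less stable.

To confirm it:

1. Ask your colleague whether this aliquot received the reductant along with her antibodies.
2. Submit a fresh aliquot marked "intact mass, nonreducing, no DTT or TCEP", prepared as in March with clean buffers. It should match your supplied value.
3. For a direct comparison, include a second aliquot treated with 6 M guanidine and 10 mM DTT for 30 minutes at 37 °C. It should come back 2 Da heavier.

If the untreated aliquot still reads high, the next step is for us to compare its calibration and isotope pattern with the March data and check that the same mass convention was used. Iodoacetamide in guanidine without reductant would then settle it, since an open disulfide gains 114 Da and a closed one is unchanged.

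In the meantime, keep using the stock.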